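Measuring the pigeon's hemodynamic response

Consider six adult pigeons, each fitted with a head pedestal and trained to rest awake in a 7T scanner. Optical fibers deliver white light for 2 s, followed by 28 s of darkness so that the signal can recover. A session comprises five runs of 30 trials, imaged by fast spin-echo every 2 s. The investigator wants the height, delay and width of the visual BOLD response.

The most important preparation is behavioral. Left merely to watch, a trained pigeon dozes, which probably weakens the response and may leave few usable trials. Under an approved protocol, water is therefore withheld overnight and returned after scanning. During each light, about 0.2 ml is offered at the beak for 1 s and then pumped away. The bird need not earn it.

Rigid fixation with a free lower jaw keeps drinking motion negligible. A piezoelectric jaw sensor, corrected by a reference sensor, reveals lapses. Because rewarded cues activate widespread areas, analysis is restricted to the entopallium, although even there the result reflects light and water together.

Locate this region with run one. Detrend the later runs, average percent change from each trial's preceding 2 s, and fit a difference of two gamma densities convolved with the stimulus boxcar. Expect a peak of roughly 1% near 5 s, with a half-maximum width of 4–6 s. These guides rest on few birds, and water's benefit on practical experience, so compare each run's response with its drinking record.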